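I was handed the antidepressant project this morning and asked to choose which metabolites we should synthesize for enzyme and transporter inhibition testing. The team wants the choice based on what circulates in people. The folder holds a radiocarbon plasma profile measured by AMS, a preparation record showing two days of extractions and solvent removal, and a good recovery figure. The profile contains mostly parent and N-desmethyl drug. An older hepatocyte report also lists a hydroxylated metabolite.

My first instinct is to order only the N-desmethyl compound. But my choice depends on what was in the blood, and this profile describes what survived two days of handling. If the hydroxylation is on the N-methyl group, formaldehyde loss could have moved that metabolite into the N-desmethyl peak with no label lost. I would then omit a circulating compound from testing. I know this concern rests on one drug, so I need direct evidence.

I'll request untouched frozen aliquots across the sampling window. Each gets a single cold precipitation, no evaporation and immediate high-resolution LC-MS, with the AMS extract in the same run. I'll search the full hepatocyte list, including parent plus 15.995 Da and minus 14.016 Da, match retention and fragmentation, and compare metabolite-to-parent ratios.

If only the fresh samples contain it, I'll keep it on the shortlist as circulating but unquantified and mark the N-desmethyl exposure as a possible sum. Ranking them will take a calibrated assay that preserves both. For now, my entry reads "not detected in processed extracts."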